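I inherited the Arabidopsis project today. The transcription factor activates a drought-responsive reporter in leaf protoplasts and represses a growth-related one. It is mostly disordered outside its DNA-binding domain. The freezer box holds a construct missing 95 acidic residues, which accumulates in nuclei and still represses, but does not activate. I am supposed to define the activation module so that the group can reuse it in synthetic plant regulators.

I am tempted to clone those 95 residues and call the job done. But all I know is that one mutant fails to activate. A cut that large might disable a module sitting intact beside it, and neither nuclear accumulation nor continued repression excludes that.

So I need deletions of about 20 residues across the acidic stretch and both flanks, without gaps. I also need truncations from each end of one isoform, all carrying the same tag and DNA-binding domain. If a fragment activates without the acidic stretch, that stretch is not essential. If the only disabling small deletions also fall in that fragment's flanking sequence, the flank is my candidate.

I will score each batch as (mutant − empty vector)/(wild type − empty vector), with replicates to separate weak from inactive.

Even a small deletion might just bring two parts too close together. I will refill each disabling gap with equally long scrambled or unrelated sequence. Restored activation would mean a probable spacer, which is hardly a module to export. Both reporters need testing, since repression might depend on sequence where activation needs only length.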